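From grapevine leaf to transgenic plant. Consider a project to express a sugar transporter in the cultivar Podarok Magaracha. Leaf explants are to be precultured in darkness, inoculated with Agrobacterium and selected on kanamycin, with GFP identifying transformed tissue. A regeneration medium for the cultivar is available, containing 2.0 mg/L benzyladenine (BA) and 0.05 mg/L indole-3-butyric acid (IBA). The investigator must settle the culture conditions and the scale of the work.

Although the available medium regenerates most untransformed explants, it is the wrong choice for this project. Inoculated explants under kanamycin produce fluorescent callus on it, but no transgenic plants follow, even when the IBA is increased. Occasional transgenic shoots do form when indole-3-acetic acid (IAA) takes the place of IBA. This may reflect altered hormone needs in infected cells under selection, or simply the cultivar's preference for IAA. In either event, a transformation medium must be judged on inoculated, selected tissue.

A serviceable formulation is modified Murashige and Skoog medium containing 0.4 mg/L IAA and 2.5 mg/L BA, used from preculture until shoots form. Kanamycin at 50 mg/L and timentin at 150 mg/L are added once co-cultivation ends.

Recovery remains low, with fluorescent shoots on no more than a few percent of explants. These are elongated in the dark while still attached, then rooted. Because most fail to elongate, confirmed plants are counted separately. The transporter project should accordingly begin on IAA, with explants numbering in the hundreds.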